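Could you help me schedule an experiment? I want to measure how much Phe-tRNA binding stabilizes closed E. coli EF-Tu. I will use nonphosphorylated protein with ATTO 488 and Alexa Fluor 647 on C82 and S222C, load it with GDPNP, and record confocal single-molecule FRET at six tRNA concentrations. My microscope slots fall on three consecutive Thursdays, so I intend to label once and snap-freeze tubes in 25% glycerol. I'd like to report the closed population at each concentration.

The biggest change I would make is to label fresh protein for each Thursday and keep it out of the freezer. A freeze and thaw can unpredictably give this construct an extra population at an efficiency of roughly 0.9 to 1, even with your glycerol. The evidence is only anecdotal, but you are looking for more compact molecules, so you could easily credit that population to tRNA.

1. Add a GDP sample without tRNA to every session. GDPNP already tips EF-Tu toward closed, whereas GDP leaves it mostly open and makes stray high FRET easy to see.

2. Incubate 0.5 to 1 μM protein with 10 mM of the relevant nucleotide for two hours at 37°C. Dilute to 50 to 100 pM in 1 mM nucleotide for measurement. Measuring straight after GDP addition seems to raise the closed-to-open ratio, so confirm that a longer wait changes nothing. This is a separate matter from thawing.

3. Confirm that the fresh GDP histogram is reproducibly dominated by open molecules and has no distinct population above about 0.9. Save it as your reference, then measure GDPNP alone and the tRNA series from the same preparation.

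4. If weekly labeling is too expensive, test storage beforehand. With GDP, compare the fraction above 0.9 in several thawed tubes and in equally old unfrozen portions, with and without glycerol. Nobody has pinned down whether age or glycerol contributes.

5. If only thawed tubes gain high FRET, give up freezing. If unfrozen portions gain it too, store for less time, or change the buffer if only those with glycerol do. If thawed tubes keep matching fresh protein, retain them as backups.

Even then, run GDP on every tube you thaw before spending tRNA on it. Titrate if it matches the reference, and label again if the high-FRET fraction has grown.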